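A readout that needs more than the thing I care about will call some true positives negative. Two cases from my reading show this.

T cells that recognise normal tissue can release their granules while making barely any of the cytokine TNFα. Cytokine production probably needs more antigen than normal cells offer, so a cytokine screen can pass a self-reactive receptor as safe.

Likewise, some receptors let T cells kill tumour cells without measurably proliferating, possibly because division needs supporting signals that the tumour lacks. A growth screen throws them away. In both cases a different consequence of recognition exposes the miss.

Now for my own job.

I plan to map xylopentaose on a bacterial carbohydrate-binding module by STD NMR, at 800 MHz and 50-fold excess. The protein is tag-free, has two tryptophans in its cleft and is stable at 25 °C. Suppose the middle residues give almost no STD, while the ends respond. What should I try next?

Contact is my equivalent of recognition, and STD is my cytokine or growth, with a sharp line as its added requirement. On galectins, an internal sugar can broaden until its STD is lost, probably through free–bound exchange. I can only suspect that here, but the tryptophans and high field make it plausible. I could end up claiming that the cleft grips just the ends.

My alternative readout is line shape. I'll record free xylopentaose under identical conditions and overlay the unfiltered off-resonance spectrum. If there is no marked selective broadening, the percentages can stand. If the middle signals broaden severely only with protein, I'll add more ligand, which should sharpen them. I'll treat those residues as probably involved, drop the percentage map, and interpret broadening and STD jointly.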